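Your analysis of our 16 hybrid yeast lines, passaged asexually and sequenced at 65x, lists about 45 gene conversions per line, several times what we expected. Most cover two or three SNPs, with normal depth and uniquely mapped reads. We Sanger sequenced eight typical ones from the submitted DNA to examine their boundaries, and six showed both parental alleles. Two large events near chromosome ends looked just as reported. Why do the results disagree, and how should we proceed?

Most of the short conversions I reported are probably false calls. Both alleles in the submitted DNA means those sites are still heterozygous, so please set aside the figure of 45.

I shouldn't have counted tracts of two or three SNPs, even at 65x, because neighbouring SNPs share reads and therefore errors. One cause is reference bias: reads from the more divergent parent fail to align, leaving apparent homozygosity. Unique mapping and normal depth don't exclude this. Alternatively, the caller or its filters discarded an allele present in the reads. Large events withstand both problems because many markers support them.

I'd proceed in this order:

1. Recount, requiring at least ten consecutive SNPs homozygous for the same parent. Use only markers cleanly heterozygous in the ancestor, masking repeats and sites near indels.
2. Inspect the six failed sites in IGV. If both alleles are there, fix the genotype filters. If one is missing, search the raw reads for it.
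3. Compare calls across all 16 lines and the starting hybrid. Identical short tracts suggest artefacts or events that predate passaging.
4. Remap to each parental assembly separately, keeping only events that agree. For very divergent parents, use a combined reference and require loss of one copy with doubling of the other.
5. Calibrate the cutoff, since ten is only a starting point. Sequence all four spores of a tetrad from several lines: real tracts segregate 4:0, false ones usually 2:2. Apply the lowest SNP count at and above which none fail. Without viable tetrads, Sanger sequence about ten tracts around the cutoff, using primers matching both parents.

This will miss some real short conversions, so list shorter tracts as unconfirmed and report any you validate separately.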